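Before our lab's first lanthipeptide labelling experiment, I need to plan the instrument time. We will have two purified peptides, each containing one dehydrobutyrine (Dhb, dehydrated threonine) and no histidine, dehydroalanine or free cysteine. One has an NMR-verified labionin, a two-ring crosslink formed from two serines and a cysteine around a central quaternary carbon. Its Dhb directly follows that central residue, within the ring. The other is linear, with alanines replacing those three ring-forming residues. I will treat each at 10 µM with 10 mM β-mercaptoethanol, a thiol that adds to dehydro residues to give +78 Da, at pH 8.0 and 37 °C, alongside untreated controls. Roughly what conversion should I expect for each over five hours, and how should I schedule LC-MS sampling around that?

Your conversion will be the +78 peak area divided by adduct plus starting peptide. With no dehydroalanine or free cysteine, competing addition and mixed disulfides shouldn't confuse it, and a small neutral adduct should change ionisation only modestly. However, the reaction continues in an autosampler, so the number belongs to whenever the chemistry actually stopped.

The thiol is in thousandfold excess, but that only makes the kinetics pseudo-first-order. Just a few percent is thiolate at pH 8, and Dhb is a much poorer acceptor than dehydroalanine. Its methyl group hinders attack, while its own backbone nitrogen donates electron density into the alkene. From that general chemistry, I'd expect the linear peptide to react very little.

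Should the labionin peptide be slower still? A neighbouring quaternary carbon suggests shielding, but attack occurs at the Dhb beta carbon, several bonds away, and a ring could hold that exposed. More importantly, the crowded central residue supplies the carbonyl attached to the Dhb nitrogen. Crowding and ring closure together could twist that amide out of the alkene's plane, weakening the donation that makes Dhb sluggish. Addition could also relieve ring strain by making the alpha carbon tetrahedral. The alanine version has neither effect. Lowering the barrier by about 12 kJ/mol gives a hundredfold acceleration, enough to turn a half-life of days into about an hour.

The ring could instead twist the activating carbonyl out of conjugation and slow things down, so this is a structural bet. I'm fairly confident of less than about 10% conversion for the linear peptide at five hours. With considerably less confidence, I predict that the labionin peptide will be mostly converted, possibly nearing completion within the first hour or two. Hourly sampling could miss that rise.

I'd sample the labionin reaction at 0, 2, 5, 15, 30, 60, 120 and 300 minutes, and the linear one at 0, 60 and 300, acidifying each aliquot immediately to about pH 2 to 3. With both untreated controls at the start and finish, book fifteen injections as one batch.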